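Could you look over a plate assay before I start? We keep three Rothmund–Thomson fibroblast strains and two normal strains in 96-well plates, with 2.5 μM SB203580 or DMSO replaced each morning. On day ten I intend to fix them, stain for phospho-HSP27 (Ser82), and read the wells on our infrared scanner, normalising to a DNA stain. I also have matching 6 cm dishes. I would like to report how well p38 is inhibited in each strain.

Use those dishes for a total MK2 blot before you trust the plates. Your scanner will count Ser82 phosphorylation whichever kinase put it there, and Rothmund–Thomson fibroblasts can keep that signal with p38 blocked. Dimmer normal wells would not validate the stain for the patient wells.

Dose the dishes exactly like the plates, and lyse them while the cells are young and proliferating. You need a gel because p38 phosphorylates MK2 directly and slows its migration, a change that total MK2 staining in a well cannot show. Get good separation at 45–50 kDa and find the doublet in each DMSO lane. Report a strain as inhibited if treatment eliminates the top band and spares the bottom one. You can quantify upper/(upper + lower), although there is no established pass mark. Without a DMSO doublet the test is uninformative, and if the top band stays, check your stock and dosing.

The HSP27 discrepancy rests on little evidence, so see which of your strains show it. Use the plate assay only for those whose staining follows MK2, and do not increase the drug to darken the others.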